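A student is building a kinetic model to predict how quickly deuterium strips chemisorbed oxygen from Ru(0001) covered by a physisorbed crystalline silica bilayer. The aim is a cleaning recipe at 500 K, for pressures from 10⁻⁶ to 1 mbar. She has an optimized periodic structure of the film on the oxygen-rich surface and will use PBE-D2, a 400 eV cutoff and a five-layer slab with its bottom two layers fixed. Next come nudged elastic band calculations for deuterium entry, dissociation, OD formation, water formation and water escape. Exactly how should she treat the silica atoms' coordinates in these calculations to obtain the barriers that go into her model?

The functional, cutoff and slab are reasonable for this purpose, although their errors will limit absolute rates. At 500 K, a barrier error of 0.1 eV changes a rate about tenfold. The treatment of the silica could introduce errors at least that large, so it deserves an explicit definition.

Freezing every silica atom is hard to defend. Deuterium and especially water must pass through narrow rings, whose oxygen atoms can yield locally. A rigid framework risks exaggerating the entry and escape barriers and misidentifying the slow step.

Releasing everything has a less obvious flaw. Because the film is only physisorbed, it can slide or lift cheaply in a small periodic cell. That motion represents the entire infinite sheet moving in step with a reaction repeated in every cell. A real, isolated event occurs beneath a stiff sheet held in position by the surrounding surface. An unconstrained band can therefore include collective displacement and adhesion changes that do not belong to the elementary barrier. When OD takes up its second deuterium, the forming water needs room beneath the silica. A free sheet can bring a ring opening over it, while a pinned sheet may leave it under the framework. Which does the reaction really encounter? Anchoring argues for the starting alignment, but cleaning removes the very oxygen layer on which that alignment was optimized. Either is plausible, and her information cannot choose.

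She can instead ask whether the choice changes the recipe, leaving the height free in both cases so that lifting is not suppressed. Shifts exceeding half an electronvolt can occur, a magnitude that comes from limited evidence in numerical experiments rather than from this argument. Comparing the two water formation barriers would reveal it. Its importance may also vary with pressure, as deuterium supply becomes less limiting.

She should obtain two complete barrier sets, from entry to escape, one with the silica fully relaxed and one with its atoms fixed in x and y at the starting registry but free in z. Each should feed its own kinetic run, with any disagreement reported as uncertainty in cleaning time.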